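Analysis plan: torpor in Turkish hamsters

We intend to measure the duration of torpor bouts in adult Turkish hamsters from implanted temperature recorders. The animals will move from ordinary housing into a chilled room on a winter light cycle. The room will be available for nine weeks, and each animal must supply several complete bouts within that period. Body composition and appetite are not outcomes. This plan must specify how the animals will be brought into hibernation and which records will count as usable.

Relying on cold and short days alone could use up the booking. Syrian hamsters need about three months that way. In one outbred Syrian stock, almost all enter in about a month given three weeks at 5 °C with 8 hours of light, then 10 g of food, 5 g the next day and 3 g daily in unchanged conditions. Food shortage is the likely, unproven trigger.

Neither timing can be assumed for Turkish hamsters, so we will begin with a pilot. Our veterinarian will review the rations and the Syrian starting weight of 115–135 g for this species, and set warming and refeeding criteria, since failed arousal can kill.

Weight-matched animals will be randomized to restriction or unlimited access to the same food. We will log core temperature every 90 minutes for four weeks from restriction, analyzing first entry separately from repeated spontaneous rewarming. Only completed bouts will contribute durations, and failed arousals will be reported separately.

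If both groups enter equally early, we will feed normally. We will adopt restriction if it advances entry and the animals keep cycling.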